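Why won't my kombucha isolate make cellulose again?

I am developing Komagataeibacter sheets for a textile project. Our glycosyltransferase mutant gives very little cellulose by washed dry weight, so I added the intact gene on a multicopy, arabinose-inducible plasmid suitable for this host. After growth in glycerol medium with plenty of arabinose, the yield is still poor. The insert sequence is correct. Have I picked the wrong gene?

You cannot tell yet. Try leaving the arabinose out, because background expression may be sufficient and too much transferase can depress polysaccharide output.

Keep the medium glucose-free. Give both mutant and parent either your plasmid or an empty one, and grow all four with and without inducer. Compare cellulose per unit of cell biomass at equivalent growth stages. Reliable recovery without arabinose is complementation. If induction hurts only the parent carrying the insert, and spares its empty-plasmid partner, that dose cannot rule your gene out. I am extrapolating from limited evidence elsewhere, so check both ways.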